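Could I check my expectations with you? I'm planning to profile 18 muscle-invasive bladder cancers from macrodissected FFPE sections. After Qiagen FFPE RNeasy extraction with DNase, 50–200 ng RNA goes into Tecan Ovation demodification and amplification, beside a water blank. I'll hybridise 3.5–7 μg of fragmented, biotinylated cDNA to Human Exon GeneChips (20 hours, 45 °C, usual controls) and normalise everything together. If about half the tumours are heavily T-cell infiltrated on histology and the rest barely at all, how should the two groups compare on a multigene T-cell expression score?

A bulk T-cell score depends on the share of extracted RNA that comes from T cells. Transcripts such as CD3D, CD3E, CD2 and CD8A are scarce in urothelial tumour cells, so heavy versus minimal infiltration should produce, roughly, a severalfold or greater difference in their abundance. The question is whether processing could erase that contrast.

Formalin damage is the first candidate. Fragmented RNA, amplification and array background all weaken the signal, and some T-cell probes will sit near the floor in poorly infiltrated tumours. However, this amplification chemistry is designed for degraded RNA at these inputs, and the array samples each gene with multiple probes. Averaging across genes adds further protection. Erasing the difference would require widespread assay failure or RNA quality strongly aligned with infiltration, and nothing described suggests either. Some compression is much more likely.

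Macrodissection could matter if the lymphocytes lay mainly in surrounding stroma that was scraped away. It is a coarse procedure, though, and retains the stroma and immune cells between tumour nests. As long as the histological grading describes the region extracted, most of the contrast should survive. Joint normalisation is also little threat, because it aligns overall intensity distributions while allowing a small set of immune genes to rank differently between samples.

The heavily infiltrated tumours should therefore score clearly higher as a group. A mean of standardised log expression values across predefined T-cell genes should separate most of the roughly nine tumours on each side, perhaps with a little overlap. The measured fold differences will probably be smaller than the differences in cell counts, so the score is best read as a relative measure of infiltration.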